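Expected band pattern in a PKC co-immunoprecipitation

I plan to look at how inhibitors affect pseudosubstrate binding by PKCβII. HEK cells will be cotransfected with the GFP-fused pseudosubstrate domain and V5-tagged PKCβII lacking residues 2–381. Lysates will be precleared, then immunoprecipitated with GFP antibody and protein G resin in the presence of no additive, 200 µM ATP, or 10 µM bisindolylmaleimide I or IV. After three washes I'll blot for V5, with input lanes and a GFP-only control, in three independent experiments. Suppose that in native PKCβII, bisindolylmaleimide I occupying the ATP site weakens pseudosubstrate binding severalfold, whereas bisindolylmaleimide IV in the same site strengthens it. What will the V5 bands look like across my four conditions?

Let's sketch PKCβII and mark the deletion. The pseudosubstrate occupies roughly residues 19–31, the C1 and C2 domains follow, and the kinase domain begins near 342. The glycine-rich loop that roofs the ATP site lies around 349–356, and the essential ATP-binding lysine is 371. Deleting 2–381 removes all of these, including much of the kinase's small lobe.

We are using native enzyme to predict this fragment's behaviour, which assumes that both have the same drug pocket. We might hope that any truncation effect cancels because every lane contains the same construct. That would work for a simple change in baseline affinity, but here the deletion removes the means by which the lanes are supposed to differ. ATP and both bisindolylmaleimides need that pocket, and with its roof missing, meaningful binding at these concentrations is very unlikely.

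Could we still get a band? Much of the substrate-binding groove lies in the large lobe, which remains, so some pseudosubstrate binding is possible. However, the fragment may fold poorly, miss its priming phosphorylations and stick to resin. Good input bands would establish only that it is present, and the GFP-only lane will show how much recovery is nonspecific.

So we expect about the same V5 signal with no additive, ATP, bisindolylmaleimide I and bisindolylmaleimide IV, probably faint and possibly at GFP-only background. We should not expect the weaker band with I and stronger band with IV, and a flat result would say nothing against that mechanism. We should check the construct's sequence first. If it really lacks 2–381, we need one with an intact kinase domain, such as a deletion of just 2–31, which removes the competing internal pseudosubstrate. With that construct, and compounds kept in the washes, the predicted opposite shifts become testable.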